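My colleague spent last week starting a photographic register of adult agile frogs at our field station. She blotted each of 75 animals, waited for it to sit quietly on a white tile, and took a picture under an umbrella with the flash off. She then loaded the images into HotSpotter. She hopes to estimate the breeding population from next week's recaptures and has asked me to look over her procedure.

Her procedure risks missing recaptures and inflating the estimate. An umbrella does not eliminate the tiny shadows of skin relief, which HotSpotter can treat as markings, and sitting tucks useful leg pattern out of sight.

She should recruit a helper to hold each frog by its ankles, briefly beneath shallow, clean water, with the hind legs gently drawn back but never twisted or pulled straight. She can then photograph its back through the unruffled surface. Submersion subdues both shadows and glare, and the hold reproduces a pose that free swimming would not.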